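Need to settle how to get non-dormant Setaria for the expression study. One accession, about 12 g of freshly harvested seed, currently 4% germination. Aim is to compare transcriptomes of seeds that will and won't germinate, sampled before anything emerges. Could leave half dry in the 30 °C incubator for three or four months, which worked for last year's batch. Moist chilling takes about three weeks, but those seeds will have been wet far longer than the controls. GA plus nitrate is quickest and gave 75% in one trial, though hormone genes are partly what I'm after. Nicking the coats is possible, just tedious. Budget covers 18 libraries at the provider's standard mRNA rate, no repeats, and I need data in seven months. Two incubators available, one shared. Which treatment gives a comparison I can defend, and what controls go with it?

Use dry afterripening at 30 °C. It worked last year, allows identical imbibition, and leaves about three months for sequencing and analysis. GA plus nitrate would directly perturb your hormone genes, and nicking adds a wound response.

Split the seed now. Seal half, well dried, at minus 20 °C to hold dormancy, and afterripen the rest in separate replicate containers in the shared incubator. Keep your own incubator for imbibing both sets side by side. Let frozen containers warm before opening, and confirm that those seeds are still dormant.

Warm storage may lower RNA integrity (RIN) by about two units, even in imbibed, fully germinable seed. Setaria may differ, so pilot extractions of both sets together. Agree now with your provider on accepting RIN near 6, using one tolerant library method throughout. Check 3' bias afterwards, but avoid simply adjusting for RIN, which could remove dormancy signal too.

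I'd sequence dormant and afterripened seed at three stages (dry, about 6 hours imbibed, and shortly before emergence) with three replicates, making 18 libraries. The dry samples help separate storage changes from imbibition responses, though later differences may still reflect storage damage. Set the last time from a pilot, a few hours before the first radicles appear. Run germination plates alongside every replicate, check ungerminated seeds with tetrazolium, and freeze spares so failed extractions don't cost libraries. With one harvest, your conclusions apply to that lot.

Test germination monthly, aiming for 80% or more. If it's still under about 50% at three months, start chilling a portion as your fallback. Compare that with seed held wet equally long at a warm temperature that maintains dormancy, accepting that cold responses will be mixed in.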